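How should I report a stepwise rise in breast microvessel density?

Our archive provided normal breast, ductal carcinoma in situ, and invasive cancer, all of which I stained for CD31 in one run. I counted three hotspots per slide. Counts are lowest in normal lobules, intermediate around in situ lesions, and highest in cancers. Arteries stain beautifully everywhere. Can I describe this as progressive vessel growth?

You could be reporting a change in vessel markers as a change in vessel number. Normal lobular capillaries can be mostly CD36-positive with no visible CD31 or von Willebrand factor. Invasive cancers have CD31-positive vessels that largely lack CD36, and in situ lesions have a mixture. That alone could create your staircase, however good the arteries look.

Stain new sections for both CD36 and CD31, using separate channels and no-primary controls. Replace hotspots with anatomically chosen fields, keeping lobular, interlobular, and lesion stroma apart. Leave out fat cells, and confirm that CD36-only profiles are capillaries by looking for laminin sheaths, red cells in single file, and continuity with CD31-positive vessels. Then count each vessel positive for either marker once, including its pericytes, and divide by area.

Plot total density alongside the CD36-only, CD31-only, and double-positive shares. A rise that survives in the total supports increased vascularity. Evidence for this marker shift is mixed across labs, so compare the combined and CD31 counts on your own slides at several thresholds.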